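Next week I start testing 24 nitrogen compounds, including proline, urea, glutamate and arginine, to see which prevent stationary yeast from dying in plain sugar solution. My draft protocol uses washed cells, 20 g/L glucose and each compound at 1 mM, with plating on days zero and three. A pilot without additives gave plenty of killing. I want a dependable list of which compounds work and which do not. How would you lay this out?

Change the glucose concentration first. Your 20 g/L is about 110 mM, whereas roughly 10 mM can kill just as thoroughly. The excess can conceal three or more logs of rescue, putting useful compounds on your inactive list.

Evidence across strains is thin, so repeat your pilot at 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose under otherwise identical conditions. Screen at the smallest concentration that kills maximally while leaving countable colonies, and keep 110 mM as a tougher parallel test.

Try each compound at 1, 10 and 110 mM, because poor nitrogen sources may need the most. Limit arginine to 1–10 mM, as it inhibits growth from 10 mM. Include tubes without glucose, but retain compounds that are toxic alone, since they can still protect.

Express survival as day-three CFU over day-zero CFU, and score log10(treated survival / untreated survival). Compare scores between glucose doses with confidence intervals, labeling rescue found only in low glucose as dose-dependent. Finally, assay the low-dose supernatants to make sure that the sugar did not simply run out.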